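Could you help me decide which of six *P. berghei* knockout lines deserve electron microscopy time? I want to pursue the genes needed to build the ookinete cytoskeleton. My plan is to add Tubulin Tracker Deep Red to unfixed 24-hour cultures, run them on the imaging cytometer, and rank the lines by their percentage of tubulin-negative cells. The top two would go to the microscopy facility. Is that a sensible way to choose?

A cell becomes tubulin-positive only when it has microtubules and the dye reaches them. Mature ookinetes have a membrane that limits this access, so even wild type can be nearly all negative, and your ranking could reflect dye entry.

Permeabilize every line, alongside wild type, with 250 µg/mL lysophosphatidylcholine for 2 minutes. Wash, then incubate with the tracker at 1:2000 and Cy3-conjugated anti-P25 for 45 minutes at room temperature. Because experience varies among labs, begin with treated and untreated halves of a wild-type culture, plus 4-hour zygotes to show that the dye works. You can omit the treatment if the untreated half labels.

Gate on P25 alone, then classify by shape, keeping the cells that remain round. Record the labeled fraction and the staining pattern for each line. Treatment lets dye into only part of the population, so darkness remains weak evidence of a defect.

Shortlist the lines whose labeled cells look different from wild type, check those and any unusually dark lines by fixed-cell immunofluorescence, and send the two clearest confirmed defects to the facility.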